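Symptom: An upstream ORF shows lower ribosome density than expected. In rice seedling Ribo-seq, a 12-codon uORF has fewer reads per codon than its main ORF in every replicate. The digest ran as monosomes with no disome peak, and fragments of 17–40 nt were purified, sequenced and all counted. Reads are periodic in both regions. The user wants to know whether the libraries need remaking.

Keep the libraries and report the ratio. A low value deserves suspicion after a 27–36 nt gel cut, which removes vacant-A-site footprints of about 21–25 nt that can cluster near start codons. That clustering is not seen consistently across labs, and you can look for it by plotting your reads by length. Here, however, the counts span 17–40 nt and already include those footprints wherever they fall. Divide uORF reads per codon by main-ORF reads per codon as usual, and interpret the result as lower occupancy on the uORF.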